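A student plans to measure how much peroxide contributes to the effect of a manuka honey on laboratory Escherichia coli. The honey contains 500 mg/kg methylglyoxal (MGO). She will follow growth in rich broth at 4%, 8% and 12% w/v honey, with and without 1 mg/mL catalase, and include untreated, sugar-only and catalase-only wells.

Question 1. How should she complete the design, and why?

She should add replicate wells of reagent MGO at 20, 40 and 60 mg/L, each with and without catalase. These match her honey dilutions. Catalase at her dose usually removes part of the delay caused by reagent MGO, so assigning its entire effect to peroxide could inflate the answer. Her catalase-only wells cannot detect this.

Question 2. How should she calculate peroxide's contribution?

She should compare times to 10% of maximal absorbance at doses that delay growth but still allow it. The hours catalase removes from the honey delay give the upper estimate. If it also shortens the MGO delay beyond replicate scatter, subtracting those hours gives the lower estimate, with zero as the minimum.

Question 3. Is that correction sure to work?

No. The controls detect the rescue of reagent MGO, but rescue within real honey is not established. The subtraction is unvalidated and assumes that delays add and that the reagent mimics MGO in honey. She should still try it first, reporting the range with those assumptions and the MGO rescue beside it.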